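A biochemist who gives a protein two neighbouring cysteines, so that a crosslinker can lock its shape, naturally assumes that it stays unlocked until the crosslinker arrives. Yet untreated protein can behave as locked, probably because the cysteines bond to each other. Locking then seems to achieve little.

A microbiologist likewise assumes that bacteria given no iron carrier have none. But casamino acids, a protein digest used to enrich media, can deliver iron themselves. The control grows well, and a useful test carrier looks unnecessary. In both cases, the control has already received a version of the treatment.

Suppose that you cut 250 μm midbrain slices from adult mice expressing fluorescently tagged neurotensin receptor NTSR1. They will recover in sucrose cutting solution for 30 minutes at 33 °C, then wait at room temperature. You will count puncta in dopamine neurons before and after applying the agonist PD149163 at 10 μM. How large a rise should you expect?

This tissue can make its own equivalent of the drug, and any response it triggers early is lost from the one you measure. Slicing probably releases neurotensin, which acts before your agonist just as the spontaneous bond acts before the crosslinker. Expect extra baseline puncta, fewer surface receptors and a rise that understates internalization by an unknown amount.

Unlike a medium supplement, the source can't be left out, so protect the receptors with a reversible antagonist until imaging. Carryover doesn't prevent a clear response at this agonist dose.

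1. Include 1 μM SR48692 throughout holding. Starting it during warm recovery is also reasonable.
2. Transfer each slice to drug-free artificial cerebrospinal fluid at 31–34 °C and take a baseline stack.
3. Apply 10 μM PD149163 and image every 15 minutes for an hour.
4. Compare each slice with its own baseline. Expect separation from untreated and continuously blocked controls within 15–30 minutes.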